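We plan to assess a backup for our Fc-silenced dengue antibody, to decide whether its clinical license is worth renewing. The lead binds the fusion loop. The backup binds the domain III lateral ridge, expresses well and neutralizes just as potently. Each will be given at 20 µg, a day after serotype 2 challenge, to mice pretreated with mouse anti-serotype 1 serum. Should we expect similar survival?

Your expectation rests on a measurement made without competitors, whereas the animal test supplies a particular crowd of them. Two binders that perform equally alone can separate sharply in company, and the gap can change when the company does.

Here the crowd is the mouse serum. Protection probably depends partly on displacing its antibodies, and potent neutralizers of the fusion loop or adjacent A strand seem to fare best against it. I would expect the lead to protect, and would be unsurprised if the backup fell short. You might then let the license lapse on an antibody that could cope with the different repertoire people make.

Changing the enhancer from mouse to human serum can turn an apparent failure into a protective treatment. Support for this is limited, and human serum may just set a lower bar, so your backup needs its own test.

Obtain sera from at least two people recovered from a primary infection with another serotype. Using each at its peak enhancing dilution, preincubate with virus for 30–45 minutes, add antibody for a similar time, then add K562 cells and read infection at 48 hours. Cutting infection by more than half at 1,000 ng/mL provisionally predicts protection, and compares different epitopes better than neutralization or avidity. Then pilot those same sera in mice, run both antibodies with a nonbinding control, and decide the renewal on that survival result.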